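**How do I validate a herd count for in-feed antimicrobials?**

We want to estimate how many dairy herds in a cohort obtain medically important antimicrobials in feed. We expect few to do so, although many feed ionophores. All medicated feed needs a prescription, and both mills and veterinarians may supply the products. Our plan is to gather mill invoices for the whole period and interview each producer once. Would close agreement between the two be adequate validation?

Checking invoices against interviews seems natural, but they can agree perfectly while both are incomplete. Mills have no record of premixes that veterinarians sell directly. Interviews miss those herds as well, and the reason isn't known.

Where these drugs are rare and veterinarians occasionally sell premixes, you can miss roughly half the herds obtaining them. That figure rests on very few herds, so don't scale your count by it. Go to the veterinary records:

1. Request prescriptions and premix sales from all practices serving each herd, including handwritten prescriptions and earlier ones still in force.
2. Link each prescription to a mill delivery, a veterinary sale or no purchase.
3. Link deliveries back to prescriptions, keeping any that lack one.
4. Count herds with a purchase or reported use anywhere, and list unfilled prescriptions apart.
5. Compare the lists herd by herd without the ionophores, which would hide the gap.

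If complete records show no extra buyers, this route isn't biasing that period's count. If they show some, add them. If the records are unavailable, call your count a minimum.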